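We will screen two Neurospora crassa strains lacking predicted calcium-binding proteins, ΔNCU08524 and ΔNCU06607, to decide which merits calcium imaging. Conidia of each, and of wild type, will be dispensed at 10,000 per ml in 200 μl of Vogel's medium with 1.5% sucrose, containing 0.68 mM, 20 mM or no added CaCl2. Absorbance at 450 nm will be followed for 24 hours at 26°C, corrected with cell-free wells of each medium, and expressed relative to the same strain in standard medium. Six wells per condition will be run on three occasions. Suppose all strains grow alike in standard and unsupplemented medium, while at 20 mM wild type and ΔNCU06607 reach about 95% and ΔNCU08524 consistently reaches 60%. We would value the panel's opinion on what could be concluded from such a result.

The 20 mM CaCl2 treatment raises osmolarity as well as calcium, so an osmotically sensitive mutant could in principle look calcium sensitive. The addition is only about 60 mOsm, however, in a medium whose salts and sucrose already supply roughly 200. Osmotic stress in Neurospora is normally imposed with around 0.5 to 1 M NaCl, some twenty to thirty times this increment. Osmolarity is therefore an unlikely cause of a 40% reduction in a strain that otherwise grows normally.

Normalising each strain to its own standard growth, subtracting medium-specific blanks and repeating on three occasions make the comparison sound. The result would indicate that ΔNCU08524 is sensitive to elevated external calcium, consistent with a role in calcium sequestration, export or signalling, although growth alone cannot distinguish these. Normal growth without added calcium shows no defect at the trace levels remaining. ΔNCU06607 has no detectable phenotype under these conditions, which does not exclude a redundant role.

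The panel would recommend taking ΔNCU08524 forward to calcium imaging alongside wild type.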